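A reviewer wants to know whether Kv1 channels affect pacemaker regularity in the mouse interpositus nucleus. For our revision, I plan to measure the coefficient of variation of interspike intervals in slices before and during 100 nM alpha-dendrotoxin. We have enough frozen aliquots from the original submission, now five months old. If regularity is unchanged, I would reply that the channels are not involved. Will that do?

That reply needs evidence that your toxin works. Frozen dendrotoxin appears to weaken over weeks in mouse cerebellar experiments, even with recommended preparation. Poor block could escape notice, because the normal threshold shift averages only about 1.5 mV in putative GABAergic cells and 4 mV in putative principal cells.

Why would responses fade? The peptide may lose activity in storage, though variation among cells, slices or lots could give the same impression. Your decision doesn't depend on settling that, since an unchecked null from this stock is inconclusive either way.

Dissolve fresh toxin and aim to finish in about four weeks. With fast synaptic transmission blocked, measure regularity before and after about ten minutes of application. Then restore the interspike voltage with steady current and compare threshold with baseline, averaging at least 50 spikes per condition. The shift across several principal neurons is your positive control.

If that shift is full-sized and your confidence interval excludes a meaningful change in regularity, send the reviewer the null together with the control.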